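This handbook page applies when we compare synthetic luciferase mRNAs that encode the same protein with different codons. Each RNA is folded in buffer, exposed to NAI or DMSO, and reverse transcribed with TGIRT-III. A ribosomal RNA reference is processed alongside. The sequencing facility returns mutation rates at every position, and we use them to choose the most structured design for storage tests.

Mutation rates reflect base identity as well as flexibility, and with NAI and TGIRT-III, adenine can respond least, although it is usually strong in other SHAPE protocols. A design could thus win merely by containing more adenine.

1. Subtract DMSO rates from NAI rates wherever both libraries have at least 1,000 reads, because shallow coverage obscures small increases.
2. Before normalizing, divide the mean increase at adenine by the mean at other bases in every replicate. Support for the deficit is limited, and its size in our buffer must be measured.
3. Compare the four bases at accessible, unpaired reference positions. A shortfall at these adenines points to the assay.
4. Try separate normalization for each base if reference adenines still reveal pairing, and accept it only if it improves the match to the known structure. Otherwise, withhold adenine constraints from folding, since rescaling would magnify noise.
5. Compare designs over 50-nucleotide windows, then repeat without adenines. This matters most, because codon changes alter composition and averaging cannot undo that. Trust a winner that leads both ways.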